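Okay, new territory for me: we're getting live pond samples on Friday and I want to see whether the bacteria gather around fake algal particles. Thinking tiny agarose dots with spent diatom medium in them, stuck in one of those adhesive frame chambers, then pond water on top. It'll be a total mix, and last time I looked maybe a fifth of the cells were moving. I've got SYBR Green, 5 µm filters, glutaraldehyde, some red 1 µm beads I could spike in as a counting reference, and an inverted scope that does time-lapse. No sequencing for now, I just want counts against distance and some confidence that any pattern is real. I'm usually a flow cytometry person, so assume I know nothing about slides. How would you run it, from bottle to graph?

I'd film live, then stain for endpoint counts. Practise loading before Friday.

- Keep samples at pond temperature, gravity filter at 5 µm and use within hours.
- Mix spent medium 1:1 with molten 3% low-melting agarose. Use fresh medium for blanks.
- Set 1 µl dots on framed coverslips in a humid box, fill with sample and close without bubbles.
- Run four chambers each of spent medium, blanks, and spent medium with killed cells (1% glutaraldehyde, fume hood).
- Image at 20× to 40× in phase contrast, at fixed height, every two minutes for 30 minutes.
- Include 1× SYBR in parallel endpoint chambers, since adding anything later disturbs the pattern.

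Plot cells per area in 10 µm rings from the gel edge, divided by the distant density, treating chambers as replicates. Trust enrichment that grows, exceeds live blanks and isn't mirrored by killed cells or spiked beads. Don't divide by bead or killed-cell counts near the dot, as that can inflate attraction. Non-swimmers may leave an empty band there, probably stagnant liquid that only swimmers cross quickly.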